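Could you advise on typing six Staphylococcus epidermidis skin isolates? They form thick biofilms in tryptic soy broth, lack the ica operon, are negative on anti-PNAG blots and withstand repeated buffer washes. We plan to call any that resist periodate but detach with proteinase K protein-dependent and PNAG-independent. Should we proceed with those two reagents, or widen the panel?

Losing biofilm through handling is the common concern, but yours tolerate washing.

You would be dismissing a component because attacking it changes nothing, which can mislead when a treatment modifies a polymer but leaves it holding. Periodate can spare biofilms that depend on the polysaccharide PNAG, probably because the backbone stays uncut, so mixed matrices pass as purely protein-dependent. Not every lab sees this, and you would check for it in any PNAG producer.

That mistake requires PNAG to be there, however. Your isolates have neither the genes to make it nor any detectable product.

Proceed with the two reagents. Give parallel wells 10 mM periodate or 100 µg/ml proteinase K for two hours at 37°C, and compare crystal violet staining with matched buffer controls. In your report, credit protein dependence to the protease result, and PNAG independence to the genotype and blots, since periodate resistance alone can't establish it.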